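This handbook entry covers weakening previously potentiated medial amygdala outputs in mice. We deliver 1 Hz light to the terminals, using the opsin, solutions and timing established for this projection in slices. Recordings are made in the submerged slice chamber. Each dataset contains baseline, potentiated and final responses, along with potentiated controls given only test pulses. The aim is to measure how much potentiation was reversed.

Slice protocols succeed in some awake preparations and barely act in others. Labs' results vary, so awake use requires your own validation. These recordings remain in slices, so follow the usual procedure.

1. Keep the established 1 Hz protocol, because your preparation matches the one it was developed in.
2. Calculate 100 × amplitude / mean baseline amplitude, because starting responses differ.
3. Subtract the controls' change over the same interval, because potentiation can fade unaided.
4. Average within mice before calculating a confidence interval, because slices from one animal are correlated.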